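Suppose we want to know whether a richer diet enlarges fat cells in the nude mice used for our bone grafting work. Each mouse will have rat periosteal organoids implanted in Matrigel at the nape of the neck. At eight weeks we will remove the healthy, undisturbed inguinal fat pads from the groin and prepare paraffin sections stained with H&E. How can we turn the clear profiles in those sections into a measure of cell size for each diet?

Begin with what makes a profile clear. A white adipocyte holds one large lipid droplet, which pushes its cytoplasm and nucleus to the edge. Paraffin processing extracts the lipid, leaving an empty center within a thin stained border. That border closely follows the outline of the cell.

Working backward from hole to cell is valid when nothing else is likely to make similar holes. The inference breaks down inside subcutaneous Matrigel grafts of rat periosteal organoids, which contain look-alike vacuoles negative for perilipin and Oil Red O. Those are thought to be leftover gel, although this is not established. It can also break down in damaged fat, where dead cells leave oil cysts.

Here the implant is at the neck, and the samples are healthy, undisturbed pads from the groin. They contain no gel and no wound, so their ordinary lobules can be read as adipose tissue from H&E alone. The measurement follows directly.

1. Fix and process all pads alike, so that shrinkage is comparable between diets.
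2. Cut sections at several well-separated levels, and photograph evenly spaced fields within the lobules at a calibrated magnification.
3. With the diet concealed, trace each intact cell. Leave out vessels, ducts, torn cells and profiles cut by the image edge.
4. Record each area, A. If you prefer a diameter, calculate d = 2 × √(A/π).
5. Average the profiles within each mouse, since cells from one animal are not independent replicates.

A section seldom passes through a cell's widest point, so these values understate full cell size, but they serve for comparing samples prepared in the same way. Report them as mean adipocyte profile area, and compare the diets using the routine slides.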